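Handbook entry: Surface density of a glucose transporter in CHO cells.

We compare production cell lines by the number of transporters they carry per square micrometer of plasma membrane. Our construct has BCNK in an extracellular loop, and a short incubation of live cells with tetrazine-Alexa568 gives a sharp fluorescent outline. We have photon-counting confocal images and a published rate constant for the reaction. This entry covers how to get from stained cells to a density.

Most people first put the rate constant into 1 − exp(−k[dye]t) and conclude that half to all of the sites are labeled. On live cells, however, a burst of 1-2 minutes gives way to a slow rise. Expect only about a fifth of an exposed site to react, which makes the calculated density up to fivefold too low. Measure the fraction as follows.

1. Fuse eGFP to a cytoplasmic end of the transporter. This supplies the essential count that does not depend on the reaction.
2. Label pre-chilled cells with about 1.5 µM dye for 5 minutes on ice to limit uptake. Do not chase saturation. Extra dye, time and warmth give diminishing returns, and concentrations above about 1.6 µM can harm cells.
3. React a dye aliquot with 500-fold excess BCNK for 30 minutes, because unreacted tetrazine quenches it. Measure this product and eGFP in solution by fluorescence correlation spectroscopy at your imaging settings. Their brightness values, B = count rate / particle number, make the channels comparable.
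4. Image 15-40 cells in photon-counting mode below detector saturation. Use one membrane mask so that both channels describe the same region.
5. Compute N = mean counts / (pixel dwell time × B) for each channel. Divide the eGFP number by 0.8 to allow for dark molecules.
6. Report efficiency as N(dye) / N(eGFP). In equatorial sections, density is N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.
7. Confirm that cells without BCNK barely stain and that efficiency is independent of expression, since a failure of either makes the ratio suspect.
8. Repeat for each site, ligand state, dye and cell line, because each can change the yield.

The one-fifth estimate rests on narrow evidence, and results from other labs are mixed. Use step 6 to check whether it holds in our CHO lines.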